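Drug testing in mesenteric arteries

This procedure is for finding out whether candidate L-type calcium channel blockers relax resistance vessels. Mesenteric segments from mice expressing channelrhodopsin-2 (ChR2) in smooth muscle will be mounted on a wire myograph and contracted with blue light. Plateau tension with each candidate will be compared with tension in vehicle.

1. Calibrate before choosing an intensity. In ChR2 mouse aorta, bright light gives nearly full contraction despite L-type block, hiding effective drugs, and alkalinizes isolated cells. Check your own vessels, since the aortic limit of about 0.1 mW/mm² may not transfer. Mesenteric arteries need roughly three times as much light to contract.
2. Verify that 1 µM nifedipine nearly abolishes KCl contraction, so you know the dose works.
3. Expose matched segments, with and without that dose, to 470 nm light for seven minutes per intensity. Cover about 0.02 to 7 mW/mm², measured at the tissue, sampling closely below 0.2 to catch early loss of block.
4. Calculate the blocked fraction, 1 − T(nifedipine)/T(control), from the plateau tensions T. Your ceiling is the highest intensity with essentially complete block, initially defined as 95%.
5. Exceed 0.1 mW/mm² in assays only if block holds and intracellular pH stays stable, because tension alone cannot exclude a pH shift.
6. Test light-tolerant candidates below your ceiling, alongside nifedipine, and accept the force available there.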